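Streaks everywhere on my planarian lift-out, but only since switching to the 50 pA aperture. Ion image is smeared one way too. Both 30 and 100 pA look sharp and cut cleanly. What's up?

Your 50 pA setting is most likely astigmatic. Each current has its own corrections, and clean cuts on either side clear the sample and source.

At 50 pA, find a small round feature away from your lamella, adjust focus and both stigmators, then refocus and save. If the smear flips by 90 degrees through focus, that confirms astigmatism. If the feature moves sideways, align the aperture using the lens wobble. Check that a test spot burns round before returning to your sample.

A smear that won't correct suggests a worn or contaminated aperture, which needs a service engineer. Meanwhile, polish at 30 pA for about 1.7 times as long. That should also remove shallow streaks if you have thickness to spare.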